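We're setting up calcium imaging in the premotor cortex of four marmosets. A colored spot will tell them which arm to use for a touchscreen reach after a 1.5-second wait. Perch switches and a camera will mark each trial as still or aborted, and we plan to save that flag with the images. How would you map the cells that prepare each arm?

Save the continuous motion too. Trials marked still can contain movements that reveal the cued hand, possibly creating tuning that resembles preparation. One macaque is the whole basis for this, so test your marmosets directly.

For each animal, reference motion before the spot appears and train a cross-validated linear classifier to predict the arm from accepted trials, spanning cue and wait. If it performs like shuffled labels, map as planned. If it reliably does better, compare motion-matched trials with same-sized random subsets, and mark tuning lost only through matching as movement-linked.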